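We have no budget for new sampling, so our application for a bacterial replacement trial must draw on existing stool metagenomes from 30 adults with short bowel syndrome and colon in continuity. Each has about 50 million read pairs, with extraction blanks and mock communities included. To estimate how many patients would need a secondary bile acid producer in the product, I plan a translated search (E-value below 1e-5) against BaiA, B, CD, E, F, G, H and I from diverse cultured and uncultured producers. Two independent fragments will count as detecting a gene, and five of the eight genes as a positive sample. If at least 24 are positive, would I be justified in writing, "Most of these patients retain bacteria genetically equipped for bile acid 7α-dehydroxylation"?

The claim requires that reads counted as bai genes come from organisms carrying the pathway, so both missed reads and wrongly assigned reads matter.

Depth can be estimated first. A producer contributing 0.01% of 50 million pairs supplies 5,000. With a 3.5 Mb genome, that is about two fragments per 1.4 kb gene, so detection begins near that abundance. Missing rarer producers would only lower the count and would not undermine "most." Blanks and mock communities address contamination and extraction failure, diverse references limit missed variants, and "genetically equipped" makes no claim about expression.

The remaining question is what else the search would accept. BaiA is a short-chain dehydrogenase, BaiB an acyl-CoA ligase, BaiCD and BaiH are flavin oxidoreductases, BaiF is a CoA transferase, and BaiG a major facilitator transporter. All six belong to families widespread in gut bacteria that cannot 7α-dehydroxylate. An E-value below 1e-5 indicates that similarity is unlikely to be chance, which is also true of relatives with different functions. With only Bai proteins in the database, their reads have no better match available.

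The thresholds do not remove these reads. A nonproducer at 10% abundance supplies over a thousand fragments per gene, so even a short conserved region can yield two hits. Five of eight can be reached entirely from the six widespread families, in different organisms, without the key dehydratase BaiE. Escherichia coli alone carries relatives of several, and enterobacteria often expand in short bowel syndrome while the producing clostridia are depleted. Blanks cannot reveal this error because the DNA truly belongs to the sample.

Thus 24 or more positives could arise even if few patients retain a producer, which would understate how many need one in the product. The sentence would not be justified by this search.

The existing reads should instead be reanalyzed with Bai references competing against non-Bai family members, using gene-specific identity and alignment-length cutoffs calibrated on simulated producer and nonproducer reads. A positive sample should show baiE together with most other operon genes at broadly consistent coverage. The application should report that count, describing the remaining patients as having no producer detected at this depth.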